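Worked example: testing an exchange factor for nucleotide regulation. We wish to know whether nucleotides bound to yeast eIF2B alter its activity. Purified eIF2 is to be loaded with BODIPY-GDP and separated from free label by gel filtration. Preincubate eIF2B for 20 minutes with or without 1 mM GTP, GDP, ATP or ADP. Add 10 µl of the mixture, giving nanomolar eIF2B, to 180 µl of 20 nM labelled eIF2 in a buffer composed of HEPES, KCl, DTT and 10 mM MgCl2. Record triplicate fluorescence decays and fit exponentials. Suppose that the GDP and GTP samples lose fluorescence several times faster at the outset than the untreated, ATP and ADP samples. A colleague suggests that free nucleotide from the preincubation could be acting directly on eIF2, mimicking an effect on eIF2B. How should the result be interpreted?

It helps to follow one labelled eIF2 molecule through your protocol. After gel filtration, it sits in a buffer with essentially no free nucleotide. When eIF2B arrives and prises off the BODIPY-GDP, something must fill the empty site for the loss to last. In the untreated sample, the only candidate is the label just released, which rebinds. Nanomolar eIF2B can hold a little eIF2 in an empty complex, but cannot sustain net exchange. ATP and ADP do not fill this guanine-specific site, so those samples behave similarly.

In the GDP and GTP samples, the same molecule meets about 53 µM unlabelled nucleotide (1 mM × 10/190), roughly a 2,800-fold excess over the label. Now almost every release is followed by replacement, the fluorescence stays down, and eIF2B moves on to another eIF2. Only these samples contain the second substrate of the reaction, which is enough to explain a severalfold faster initial decay.

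Your colleague's route, taken as an effect on spontaneous release, is probably small. In 10 mM magnesium, eIF2 releases GDP slowly, and free nucleotide mainly prevents rebinding without speeding that step. A control lacking eIF2B would therefore probably show only a slow decay, and could falsely reassure you that the fast one reflects regulation.

The result is thus no evidence that bound nucleotides regulate eIF2B. Most likely, the carried-over GDP and GTP supplied the chase missing from your buffer. Repeat with a saturating chase in every reaction, for example 1 mM unlabelled GDP, and match the final nucleotide composition by adding the same carryover to controls at mixing. Include reactions without eIF2B to measure background release. I expect the large difference to collapse as the untreated, ATP and ADP samples speed up. Only a remaining difference would suggest regulation, although rapidly reversible binding would need a separate titration under saturating chase.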